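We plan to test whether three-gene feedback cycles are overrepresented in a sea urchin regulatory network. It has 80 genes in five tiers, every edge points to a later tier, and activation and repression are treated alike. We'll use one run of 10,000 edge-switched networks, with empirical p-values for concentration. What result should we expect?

Your uncertainty would come from a single chain, and repeats with a common origin can hide variation. Rerunning one protein similarly gives false confidence in a ranking of simulation models. In motif searches, correlated networks can make significance swing between seeds, and concentration can contradict count.

To change a verdict, though, those effects must change how many random networks match or exceed yours. A cycle has to return to its starting gene, which is impossible when every edge leads to a later tier. Your count is zero, and so is your concentration.

Every random network will therefore match or exceed it, however the chain wanders. Expect an enrichment p-value of 1. Run it once as planned, and report no overrepresentation.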